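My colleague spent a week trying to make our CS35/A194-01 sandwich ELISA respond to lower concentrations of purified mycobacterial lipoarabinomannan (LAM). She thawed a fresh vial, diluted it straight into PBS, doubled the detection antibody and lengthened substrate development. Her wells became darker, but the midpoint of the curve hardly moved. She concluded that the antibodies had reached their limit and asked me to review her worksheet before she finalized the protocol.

The limit may lie in the antigen. Succinate and other esters probably mask many arabinan epitopes, and longer development cannot expose them. She should incubate some LAM in 0.25 N NaOH at 37 °C, initially for two hours, then neutralize, desalt and compare it with a mock-treated portion at equal recovered carbohydrate. She can expect saturation at around one-eighth to one-tenth the concentration. The comparison must use the sandwich, because base also strips the fatty acids that help LAM adsorb, making directly coated wells misleadingly weak.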